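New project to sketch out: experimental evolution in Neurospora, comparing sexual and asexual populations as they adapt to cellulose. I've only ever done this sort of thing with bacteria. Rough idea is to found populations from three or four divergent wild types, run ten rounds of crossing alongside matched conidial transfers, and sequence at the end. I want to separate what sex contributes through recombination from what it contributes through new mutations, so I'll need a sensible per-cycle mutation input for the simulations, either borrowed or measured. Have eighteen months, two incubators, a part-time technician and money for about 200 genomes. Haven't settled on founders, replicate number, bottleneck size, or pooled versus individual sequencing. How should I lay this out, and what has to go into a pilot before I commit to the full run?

I would run a four-month pilot, ten months of evolution and four of sequencing and analysis. Measure the mutation input yourself, because repeat-induced point mutation (RIP) attacks duplicated DNA before meiosis. It can produce over 100 mutations per genome per cross, but these fall mostly in repeats and depend on each parent's duplications and RIP activity, so that figure may not transfer to your founders.

1. Cross candidates in all compatible pairs and keep two of each mating type. Reject combinations giving many white spores, which suggest rearrangements or spore killers. Assemble the founders with long reads and check rid, a gene central to RIP. Mauriceville (FGSC 2225), a tempting divergent founder, is a natural rid mutant whose genome gets little RIP even with a proficient partner. Prefer proficient founders, or mutation input could shift as the deficiency segregates.

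2. Spend about 50 genomes on mutation input, covering two tetrads from each of four crosses (32), the founders and a dozen serially bottlenecked asexual lines. Estimate rough rates by parent of origin, modelling RIP separately from other mutations. Confirm that each founder's repeats gain clustered C-to-T or G-to-A changes, since one active parent can make a cross look normal. If you keep a deficient founder, give it its own rate instead of averaging it in.

3. Rehearse one full cycle, confirming that cellulose fitness is repeatable and varies among progeny. If a cycle exceeds a month, plan on eight rounds.

4. Found both arms from one intercrossed pool, with eight replicates each and about 1,000 viable propagules per transfer. Match time on cellulose and cross on a separate medium. Heat shock ascospores at 60 °C for 30 minutes, which also kills parental conidia. Freeze every round.

5. Add sexual and asexual arms from a near-isogenic, RIP-proficient mating pair, with six replicates each. Sex there brings mutation with little standing variation to reshuffle. RIP-deficient rid strains offer a more direct test, but residual RIP can occur and introgression into wild founders would take too long.

6. Sequence all 28 populations as pools at about 100-fold depth at the midpoint and end, plus the starting pools. Spend the remainder on individuals, since pools miss rare mutations and linkage, and check what that depth costs first.

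Finally, assay ancestors and evolved populations together on cellulose and sucrose to distinguish cellulose adaptation from general domestication. If labour gets tight, cut rounds before replicates.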